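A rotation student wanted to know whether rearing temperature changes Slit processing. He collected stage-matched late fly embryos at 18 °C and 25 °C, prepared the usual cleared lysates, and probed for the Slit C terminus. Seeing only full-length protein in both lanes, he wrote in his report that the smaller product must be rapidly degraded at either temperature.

An absent band establishes neither degradation nor the extent of cleavage, because the fragment may never have reached his gel. Findings vary inexplicably among labs, from a clear 80 kDa band without collagenase to a 40 kDa band seldom seen without it. He should look near both sizes in his own samples and seek the roughly 150 kDa N-terminal fragment as evidence of cleavage. He should then blot the dissociation medium from fresh embryos and the SDS-extracted insoluble pellet, and test possible matrix retention by comparing collagenase-treated cells with untreated ones.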